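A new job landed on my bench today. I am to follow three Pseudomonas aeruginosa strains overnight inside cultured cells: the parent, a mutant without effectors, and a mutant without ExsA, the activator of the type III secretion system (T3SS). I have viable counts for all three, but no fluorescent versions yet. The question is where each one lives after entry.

Which plasmid goes into which strain? Using arabinose-inducible GFP throughout looks tidy, yet turning it on can dampen secretion and leave the parent looking more like the vacuole-bound ExsA mutant. Normal counts, brightness or host death would not rule that out.

So I should sort by ability to secrete. The parent gets GFP driven by a T3SS promoter. The effectorless strain still has the machinery, so it gets that too. Only the ExsA mutant, where this promoter is silent, needs the inducible construct.

My schedule starts with ten bacteria per cell. Amikacin (200 µg/mL) and propidium iodide go on at hour 3, and the ExsA mutant alone receives arabinose to 1% half an hour later. I will record location in living, invaded cells every hour from 4 to 20, without comparing intensities across promoters.

What do I lose? Bacteria that keep their T3SS off will be invisible, so a full census needs inside/outside antibody staining of fixed wells. Evidence for the induction effect is narrow, so I will first check the parent's secretion and spread myself.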